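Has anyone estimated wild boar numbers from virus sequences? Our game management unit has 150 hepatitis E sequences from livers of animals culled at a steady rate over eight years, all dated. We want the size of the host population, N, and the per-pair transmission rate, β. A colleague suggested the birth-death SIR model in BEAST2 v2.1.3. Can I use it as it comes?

You can for removal and sampling rates, but the stock priors may give you about five times the real number of boar and a tenth of the real β, with healthy-looking chains. Kernel-based approximate Bayesian computation has the opposite strengths, so add it for those two quantities.

Start from a rooted, time-scaled binary tree. At each proposed parameter set, simulate ten genealogies cut randomly to 150 tips. After ladderizing and dividing branches by each tree's average length, compare simulated and observed trees with a tree-shape kernel. This adds up shared subtree patterns, with less credit where lengths disagree; try decay λ = 0.35 and tolerance σ = 2. Your score k is the average K(A,B)/√[K(A,A)K(B,B)]. Using uniform priors and symmetric jumps, move with probability min(1, exp[2(k_new − k_old)/τ]) for around 10,000 iterations, letting τ settle from 0.02 to 0.01.

The bias hasn't appeared consistently across labs, so simulate boar-like alignments and see which method returns your inputs. Both assume homogeneous mixing, which family groups may violate.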